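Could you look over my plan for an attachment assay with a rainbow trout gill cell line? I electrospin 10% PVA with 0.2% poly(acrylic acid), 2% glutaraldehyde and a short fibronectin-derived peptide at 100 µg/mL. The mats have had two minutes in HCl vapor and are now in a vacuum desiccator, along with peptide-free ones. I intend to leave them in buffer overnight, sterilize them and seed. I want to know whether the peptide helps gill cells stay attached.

Put the dry mats directly into 1 M NaOH for 12 hours at room temperature, before they touch any buffer. Wear eye and skin protection, as it is corrosive. Curing stabilizes your fibers but leaves the peptide free to escape, so your overnight soak would remove the very thing you are testing. Starting with base keeps it in the mat.

Afterward, wash with your culture medium until the pH holds at its fresh value. Mount the mats, expose them to UV for 12 hours, and condition them in medium for 6 hours at 37 °C. Cool them to your trout cells' usual temperature before seeding.

Treat the peptide-free mats identically, because alkali itself can change attachment. A few hours after seeding, shake at 50 rpm for 10 minutes, then count both bound and floating cells. Without shaking, weak sticking to PVA will hide any difference.

I cannot promise that your line responds to this peptide. If binding is specific, soluble peptide at 100 µg/mL should reduce it, while a scrambled version should not.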